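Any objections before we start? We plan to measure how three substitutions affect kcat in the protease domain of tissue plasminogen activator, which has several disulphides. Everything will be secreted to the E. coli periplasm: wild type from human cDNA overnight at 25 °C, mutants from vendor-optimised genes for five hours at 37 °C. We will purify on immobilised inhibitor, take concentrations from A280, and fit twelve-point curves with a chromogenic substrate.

Best answer: One objection. You convert everything recovered into an amount of functional product. When other forms give the same signal, that amount comes out too large, and a blank cannot help because it lacks them. In yeast nuclei, for instance, a stain used to follow DNA end trimming also lights up clumps of unknown nature, even where no trimming occurs.

Here the extra signal would come from badly folded protease that still sticks to the column. Whichever production route made more would show lower kcat, and since all your mutants share one route, you might report three effects that belong to none of the substitutions.

Enterokinase light chain can vary severalfold in apparent kcat with codon usage and expression temperature, after inhibitor purification and with no amino acid changed. Misfolding is the probable explanation. The evidence is limited to that enzyme, but yours is similar enough to warrant checking.

Make the substitutions directly in your wild-type cDNA. Express all four with one temperature and induction schedule, chosen by wild-type specific activity. Prepare each independently more than once, and titrate active sites. Titres below the A280 concentrations would reveal overcounting, and kcat should be calculated from the titres.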